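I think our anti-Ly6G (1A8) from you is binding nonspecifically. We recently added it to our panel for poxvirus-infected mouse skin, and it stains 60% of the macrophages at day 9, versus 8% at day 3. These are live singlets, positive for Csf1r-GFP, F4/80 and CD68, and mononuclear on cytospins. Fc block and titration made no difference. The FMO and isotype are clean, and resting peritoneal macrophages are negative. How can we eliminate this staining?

Your controls suggest real Ly6G, so I wouldn't try to eliminate it. These cells probably aren't macrophages. In poxvirus-infected skin, Ly6G+ cells unlikely to come from monocytes can be Csf1r-GFP+, F4/80+, CD68+ and mononuclear. They accumulate after monocytes, fitting your day 9 rise.

1. Take Ly6G out of any dump channel. Split CD11b+ singlets into Ly6C+ Ly6G-negative and Ly6C+ Ly6G+ cells before examining macrophage markers, then recalculate your counts.
2. Check origin with a CX3CR1 reporter, in separate mice if it's also GFP. Expect monocytes to be positive and these cells negative.
3. If you suspect acquired neutrophil material, sort both subsets for imaging and Ly6g qPCR, with marrow neutrophils as a positive control. An even surface rim plus transcript supports expression, while inclusions suggest uptake. Stain Ly6G before permeabilising for CD68 to avoid detecting engulfed neutrophils.

Report them separately as CD11b+ Ly6C+ Ly6G+ cells, since these markers don't establish that they're classical neutrophils either. Bear in mind that depletion with 1A8 will hit them too.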